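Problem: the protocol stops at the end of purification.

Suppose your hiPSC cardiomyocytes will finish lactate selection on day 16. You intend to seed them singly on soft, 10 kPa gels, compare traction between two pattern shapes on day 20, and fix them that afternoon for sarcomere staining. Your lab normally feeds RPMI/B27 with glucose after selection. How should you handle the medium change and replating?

Check: Medium choice needs care when these cells are followed for weeks, because glucose-fed cells can start stronger, then weaken and drop out before lactate-fed ones. That varies by lab, so such studies should compare both media to their endpoint. Your cells are fixed on day 20, before a later decline could matter.

Action: Return to glucose as usual. Replate on day 17 with 5 µM Y-27632 and 5% KnockOut Serum Replacement, remove both after 24 hours, and measure on day 20 as planned.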